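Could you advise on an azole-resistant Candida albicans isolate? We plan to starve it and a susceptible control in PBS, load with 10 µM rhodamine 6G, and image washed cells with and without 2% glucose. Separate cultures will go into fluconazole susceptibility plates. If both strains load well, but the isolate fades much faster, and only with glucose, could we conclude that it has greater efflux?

Yes. Judging drug handling from dim cells in buffer can be misleading, but the trouble requires a probe that fails to accumulate under those conditions. Coumarin-tagged azoles are such probes. They leave even susceptible cells dark in PBS, with or without glucose, and need rich medium, probably for growth. As active drugs, they can also increase their own uptake over long exposures, probably by harming membranes.

Your imaged cells receive only rhodamine, which loads well during starvation, and they never meet the fluconazole. Go ahead with PBS loading, add glucose, and follow the loss of signal against the glucose-free samples. Faster fading that depends on glucose would support greater energy-dependent efflux in the isolate.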